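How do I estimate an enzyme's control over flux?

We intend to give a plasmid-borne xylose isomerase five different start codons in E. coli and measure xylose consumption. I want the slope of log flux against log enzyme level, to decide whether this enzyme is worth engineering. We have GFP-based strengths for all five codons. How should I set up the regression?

Most people would put the GFP strengths on the horizontal axis, but that can distort the slope and even misorder the points. Relative start strengths differ among GFP, RFP and lacZ plasmids in E. coli, so much that CAA gives nothing detectable in GFP yet exceeds GTG in lacZ with the same upstream parts. Measure the isomerase itself in three sequence-confirmed clones per codon, harvested at the growth phase used for flux. Divide by the ATG level, regress log flux on the log of those measured ratios, and base your engineering decision on that slope.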